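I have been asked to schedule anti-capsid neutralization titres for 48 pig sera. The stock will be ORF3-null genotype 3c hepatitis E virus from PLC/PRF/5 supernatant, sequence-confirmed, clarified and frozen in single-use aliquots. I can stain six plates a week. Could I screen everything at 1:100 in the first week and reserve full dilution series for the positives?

That schedule makes every negative final, and it relies on a genotype to tell me that the target is exposed. If anything stands between a probe and its target, I get a weak response however good the probe is. Electron microscopists meet this in kidney basement membrane, where gold-tagged antibodies barely label a protein that fluorescence finds easily, probably because the bulky gold penetrates poorly.

My probe is serum antibody, my target is the capsid, and the possible obstacle is a membrane. Deleting ORF3 sounds as though it should remove that, but PLC/PRF/5 cells release the mutant at near wild-type RNA levels, still quasi-enveloped. My screen would discard positive sera, and replicates would only agree with it.

So the first week goes to preparing the stock as I would wild type. I will treat it with 1% sodium deoxycholate for 2 hours at 37°C, recover it on a 50 kDa ultrafilter, and titrate by foci afterwards. Next I will run known positive and negative sera against treated and mock-treated aliquots. I will book the screen once the positive gives a clean dose response on treated virus.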